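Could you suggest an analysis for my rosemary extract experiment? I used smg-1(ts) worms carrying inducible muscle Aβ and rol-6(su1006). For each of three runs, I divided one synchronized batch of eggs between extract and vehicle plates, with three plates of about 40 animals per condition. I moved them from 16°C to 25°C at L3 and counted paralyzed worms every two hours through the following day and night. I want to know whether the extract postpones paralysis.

Roller strains paralyze later in this assay than strains carrying the same Aβ construct with an intestinal GFP marker. That can imitate protection when a Roller is compared with a GFP control. Your extract and vehicle worms came from one batch of eggs, so they share the marker, and the ordinary comparison is right.

Plot the fraction not paralyzed against time and find when each curve crosses 50%. Subtract the vehicle time from the extract time within each run, then report the mean difference and its spread. A consistently positive difference supports a delay caused by the extract.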